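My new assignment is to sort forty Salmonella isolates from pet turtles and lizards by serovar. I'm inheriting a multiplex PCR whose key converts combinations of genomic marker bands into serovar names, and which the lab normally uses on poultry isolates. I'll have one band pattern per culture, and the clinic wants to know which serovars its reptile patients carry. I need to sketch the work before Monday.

I'll be inferring antigens from marker genes. In Listeria monocytogenes, that inference fails for some 4b and 1/2a strains, which give a normal-looking 1/2b profile however often the PCR is repeated. That doesn't show this Salmonella panel fails, but it is worth checking on unfamiliar isolates. I'll send representatives of each pattern and host for O and H serology, with known controls. Any mismatch means using the serology result and confirming the rest of that pattern. Since sampling can miss uncommon clones, I'll report untested cultures as PCR profiles with serovar unconfirmed.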